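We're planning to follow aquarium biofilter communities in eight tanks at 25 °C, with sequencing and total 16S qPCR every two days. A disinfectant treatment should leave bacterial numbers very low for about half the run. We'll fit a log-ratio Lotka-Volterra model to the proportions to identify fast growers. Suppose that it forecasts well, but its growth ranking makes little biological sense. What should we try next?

Start with what your model holds constant: it gives the community one size throughout, while your treatment nearly empties the filter. A fit that is denied a real source of variation tends to distort its other numbers, and can still follow the data. Protein chemists meet this when they force a single transition onto an unfolding curve that probably contains several. The curve fits, but the stability gained by anchoring one loose helix is overstated.

Your growth rates are the model's intercepts, and so may be collecting the missing load effect. In mouse gut, on limited evidence, they can become unrelated to absolute estimates, while interactions survive reasonably and perturbation effects best, even though load multiplies only the interactions. For biofilters, this is a suspicion to test.

Divide your qPCR totals by their overall mean and calculate the variance, taking a value near or above 1 as a warning. Multiply the proportions by these scaled totals, and fit both versions with ridge regression. Subtract the reference taxon's coefficients from the absolute fit, then correlate the two fits separately for growth, interactions and disinfectant effects. If load is responsible, growth should agree worst, and you should drop the ranking made from proportions.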